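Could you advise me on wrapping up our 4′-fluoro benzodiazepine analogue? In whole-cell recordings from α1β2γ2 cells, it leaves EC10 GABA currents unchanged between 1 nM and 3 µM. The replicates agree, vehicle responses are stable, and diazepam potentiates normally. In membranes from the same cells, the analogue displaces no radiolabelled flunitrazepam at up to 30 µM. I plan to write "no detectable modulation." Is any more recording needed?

You can go ahead with that wording. I would request full curves in flumazenil if your analogue might be potentiating through the classical site while inhibiting elsewhere, a particular concern with 4′ halogens. However, your binding assay shows no appreciable occupancy of that site, even at ten times your highest recording concentration. Flumazenil would have no potentiation to strip away.

Plot the currents relative to GABA alone, with vehicle correction and confidence intervals. Put the displacement data alongside them, and limit your conclusion to this subtype and these conditions.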